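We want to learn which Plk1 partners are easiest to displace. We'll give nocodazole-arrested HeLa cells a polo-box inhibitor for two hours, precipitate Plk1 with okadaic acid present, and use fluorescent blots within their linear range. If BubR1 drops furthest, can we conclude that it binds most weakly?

Best answer: Saturated bands would be the standard objection, but your detection is linear. The harder issue is assuming that a drug changes each signal by only one route. Side effects get folded into the apparent blockade. Fucoidan, used to block macrophage receptors, can also inexplicably stimulate particle uptake, making those receptors seem unimportant.

Your extra route would make BubR1 look too easy to displace. It needs priming by Cdk1, whose activity probably falls with Plk1 inhibition. From a third to over half of its recovery can disappear without competition, even with nocodazole and okadaic acid.

Experience differs between labs, so check before ranking. Measure blockade using phosphorylated, self-primed PBIP1/CENP-U per unit of bait, confirming that its shifted band holds up in the input. Then repeat the panel with a Plk1 mutant verified to bind phosphopeptide and resist the compound. Whatever that bait loses cannot be counted as displacement.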